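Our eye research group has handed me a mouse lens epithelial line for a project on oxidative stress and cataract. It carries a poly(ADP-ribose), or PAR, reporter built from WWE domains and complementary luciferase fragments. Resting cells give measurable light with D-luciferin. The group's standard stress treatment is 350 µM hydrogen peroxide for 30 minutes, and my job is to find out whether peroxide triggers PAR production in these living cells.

I should center my doses near 25 µM and run a nonbinding reporter beside the real one. Our standard treatment could suppress the luminescence and persuade me that lens cells make no PAR. The working range to expect is about 12.5–50 µM, but it comes from human osteosarcoma cells. Mine may have a different window or no clear peroxide response.

I will seed 10,000 cells per well a day early and cover roughly 3–200 µM in twofold increments, using eight wells per dose and vehicle. The control line will differ only by the WWE mutation R163A on its N-terminal luciferase fragment. Both get 30 minutes of treatment, then four minutes in fresh medium with 150 µg/mL D-luciferin before reading.

My measure is each line's ratio of treated mean to vehicle mean. An increase confined to the intact sensor points to PAR, which I will verify by blocking PARP. If both lines fade, I will suspect the readout and go lower. If nothing rises, I will try a few hundred micromolar methyl methanesulfonate before blaming the construct.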